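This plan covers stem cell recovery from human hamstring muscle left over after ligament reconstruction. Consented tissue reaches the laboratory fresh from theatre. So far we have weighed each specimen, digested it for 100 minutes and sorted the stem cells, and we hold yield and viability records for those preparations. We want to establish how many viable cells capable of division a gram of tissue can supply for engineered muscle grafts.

The existing records may understate the supply. In mouse muscle, digestion switches on p38 and JNK within 40 minutes, driving stem cells towards premature activation and death before any cooling can help. We will therefore block both kinases from collection onwards and shorten the digestion.

**Preparation**

Full strength means 10 µM SB202190 plus 2.5 µM SP600125, added that day from DMSO stocks.

1. Collect tissue in theatre into HBSS containing 0.2% BSA, antibiotics and one-tenth-strength inhibitors, then weigh it.
2. Mince it in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM) and MgCl₂ (5 mM), with full-strength inhibitors.
3. Incubate at 37 °C with gentle shaking every 10 minutes.
4. At 20 minutes, let the pieces settle and draw the upper phase into ice-cold HBSS/BSA with full-strength inhibitors. Digest the remainder in fresh solution for another 20 minutes.
5. Combine the fractions, pass them through a 40 µm strainer and centrifuge for 10 minutes at 300 × g.
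6. Lyse red cells for 10 minutes at full strength, and wash at one-tenth strength.
7. Stain on ice for 45 minutes. Sort live, lineage-negative cells positive for CD29, CD56 and α7-integrin and, unlike mouse cells, negative for CD34. Use full strength for staining, sorting and collection.

**Analysis**

Human evidence is thin and does not separate the drugs' effect from that of digestion time. We will split each specimen and process half identically with DMSO alone, then compare yield per gram, viability and division at 48 hours within donors.

Weaker phospho-HSP27 and phospho-c-JUN staining at the end of digestion will confirm inhibition. FOS induction or an early fall in PAX7 will not count as failure. If too few cells emerge, we will run a time course and adopt the shortest adequate digestion.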